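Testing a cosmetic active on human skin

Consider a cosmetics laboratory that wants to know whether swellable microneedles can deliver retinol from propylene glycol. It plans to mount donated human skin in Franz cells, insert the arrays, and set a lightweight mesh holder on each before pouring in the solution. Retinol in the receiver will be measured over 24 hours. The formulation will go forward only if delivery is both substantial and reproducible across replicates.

That judgement is fair only if the needles stay in the skin. On neonatal pig skin under PEG 400, a light, loose basket leaves some hydrogel arrays displaced and unswollen. Those cells deliver nothing while others deliver well. Whether human skin and propylene glycol would behave alike is something this laboratory should check, since such zeros could condemn a useful formulation.

One practical alternative is a clamped grid. After insertion, place a 0.5 mm steel spacer ring around the array to leave swelling room. Cover it with a steel grid 28 mm across and 0.5 mm thick, with roughly 60 mm² of openings. Clamp this between skin and donor chamber, and add 1 mL of solution. On pig skin, most arrays then stay put for 24 hours, and hydrophobic compounds cross from propylene glycol. The dimensions might need adjusting here.

First run several cells with each restraint, using identical insertion, and examine every array for embedded needles on dismantling. Retain the holder if it loses none; otherwise change to the grid if it proves more secure. Continue inspecting in the main experiment, and judge retinol on the cells whose needles remain embedded.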